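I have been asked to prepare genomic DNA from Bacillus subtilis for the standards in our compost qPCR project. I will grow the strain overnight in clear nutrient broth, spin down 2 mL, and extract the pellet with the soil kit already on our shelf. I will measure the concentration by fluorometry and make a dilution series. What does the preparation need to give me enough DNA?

Most people would put the whole pellet straight into a bead tube. Before I do the same, I should remember when that habit costs DNA. With bacteria freshly mixed into soil, compost, sludge or sediment, intracellular yield is higher on average if the cells are washed off and collected before beating. The solids then go back in for soil, compost and sludge, and stay out for sediment. Not every lab sees the same benefit, so when the compost itself arrives, I will check that route against washed, whole-lysed portions by native 16S qPCR.

This tube, though, will hold only cells grown in clear broth. There are no particles to separate them from, and spinning down the culture already gives me a cell pellet. Extra washes and slow spins would take more than an hour and add chances to lose cells.

I will pour off the broth, resuspend the pellet in lysis buffer, bead-beat all of it and finish the kit as written. Then I will measure the DNA and dilute my standards.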